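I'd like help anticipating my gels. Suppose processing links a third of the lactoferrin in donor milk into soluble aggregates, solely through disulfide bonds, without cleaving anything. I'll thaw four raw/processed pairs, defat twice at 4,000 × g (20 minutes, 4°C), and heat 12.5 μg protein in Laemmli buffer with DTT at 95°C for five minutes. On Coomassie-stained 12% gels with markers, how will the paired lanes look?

Let's follow the lactoferrin from the thawed milk to the stained band. In the raw sample we have mostly monomer of about 80 kDa. In the processed sample we have the same number of intact chains, with a third tied into disulfide-linked aggregates. Those aggregates are soluble, so two spins at 4,000 × g should leave them in the skim with the monomer.

Could we lose some with the cream? Heating can attach whey proteins to fat globule membranes, so defatting might take more from the processed sample. But we would need to remove a sizeable share, roughly a fifth of the lactoferrin, to see it convincingly by eye. Globule membranes carry only a few percent of milk protein, and our aggregates are in solution, so that is unlikely. Leftover fat could smear the lanes, but after two cold spins and dilution into excess SDS, there should be too little to matter.

Next we measure out 12.5 μg of protein. Aggregation hasn't removed any, so both aliquots contain about the same amount of lactoferrin, roughly 2 μg, which Coomassie shows comfortably. Then we heat with SDS and DTT, and here the difference disappears. SDS unfolds the chains and DTT breaks the only links holding the aggregates together. Five minutes at 95°C with the usual excess of DTT is ample. With no other crosslinks, nothing extra stays in the well, and with no cleavage, no fragments run ahead.

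So we should expect the lanes within each pair to look essentially identical, with an equally strong lactoferrin band near 75–80 kDa and no new high-mass smear or smaller bands, although donors may differ from one another. To see the aggregation, we would run the same samples without DTT. The processed monomer band should then be about a third weaker, with the missing material higher up or at the well.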